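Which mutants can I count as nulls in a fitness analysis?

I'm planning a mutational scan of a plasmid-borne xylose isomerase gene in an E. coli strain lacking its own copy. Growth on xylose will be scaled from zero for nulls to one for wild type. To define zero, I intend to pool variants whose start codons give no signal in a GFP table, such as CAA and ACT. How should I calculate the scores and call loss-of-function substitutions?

Establish your zero first, because those variants may still make isomerase. With plasmid reporters in DH5α, both of your example codons are silent on GFP. Yet ACT is stronger than GTG and TTG on RFP built with other parts, and CAA is stronger than GTG on lacZ even when the upstream sequence is the same as GFP's.

The score is (w − w0) / (wWT − w0), where w is the variant's growth rate, w0 is the null rate and wWT is the wild-type rate. Suppose that true nulls don't grow, but your supposed nulls grow at 40% of wild type. A substitution growing at 70% would score (0.7 − 0.4) / (1 − 0.4) = 0.5, and one growing at 40% would be called dead.

Set the baseline as follows.

1. Search the region from about ten codons before the start to ten after it for in-frame ATG, GTG and TTG, which might support expression when the normal start is gone.
2. Construct ATG, TTG, GTG, CAA and TAA starts individually. Add ACT and any other codon that you hope to pool, plus an empty vector.
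3. Take three sequence-verified clones of each. Grow them on a carbon source that doesn't require the isomerase, with the gene expressed, and measure its protein or activity at a single growth phase.
4. Express the results relative to ATG. If TAA or CAA gives substantial signal, a second start is a reasonable suspicion, and even a stop at the first position can't be assumed null.
5. Measure growth of the same clones under your xylose selection. Admit a codon to the null pool only if it matches the empty vector in both enzyme level and growth.

Use the mean growth rate of that verified pool as w0, and call loss of function where a substitution is indistinguishable from it and clearly below wild type. If no start variant qualifies, include a deletion of the coding region in the scan and use that as zero.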